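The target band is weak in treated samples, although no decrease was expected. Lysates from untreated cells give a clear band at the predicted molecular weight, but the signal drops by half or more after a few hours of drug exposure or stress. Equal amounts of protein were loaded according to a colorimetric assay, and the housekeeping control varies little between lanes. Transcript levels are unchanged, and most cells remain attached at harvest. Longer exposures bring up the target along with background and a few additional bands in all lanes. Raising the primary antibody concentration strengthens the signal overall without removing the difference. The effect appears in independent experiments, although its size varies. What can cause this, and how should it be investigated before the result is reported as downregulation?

My best bet is that the protein is still there but is being lost during extraction. Stress often moves proteins into aggregates, chromatin or the cytoskeleton, which are discarded when the lysate is cleared. Neither the protein assay nor a soluble housekeeping control would reveal this. Lyse parallel dishes in your usual buffer and directly in hot 2% SDS, sonicate the SDS lysate, and run it beside equivalent proportions of the usual supernatant and pellet. Recovery in SDS, with more target in the treated pellet, indicates redistribution. Stubborn pellets may need 8 M urea without heating.

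Next, a modification could mask the epitope or spread the protein across several sizes. Probe the full membrane, including the well region, with an antibody against a different epitope. Use fresh 50 to 100 mM DTT to collapse disulfide complexes, and try lambda phosphatase if phosphorylation is plausible. The extra bands in all lanes are probably nonspecific, which a knockout or knockdown would confirm.

Real loss is also quite possible, since degradation, cleavage and reduced translation need no change in mRNA. If the decrease survives SDS lysis and a second antibody, repeat treatment with 10 µM MG132 or 100 nM bafilomycin A1 for about four hours, including inhibitor-only controls. Rescue suggests proteasomal or lysosomal turnover, respectively. A cycloheximide chase then tests whether decay is faster, while an unchanged half-life points towards reduced synthesis. Check cleaved PARP too, because attached cells can already be apoptotic.

For quantification, use a lysate dilution series to establish the linear range, normalise to a total protein stain, and analyse at least three independent experiments. Keep confluence, treatment time and lysis conditions fixed to reduce the variation.

Report decreased protein abundance only if it persists in whole-cell extracts with two independent antibodies. If they disagree, targeted mass spectrometry is the best fallback.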